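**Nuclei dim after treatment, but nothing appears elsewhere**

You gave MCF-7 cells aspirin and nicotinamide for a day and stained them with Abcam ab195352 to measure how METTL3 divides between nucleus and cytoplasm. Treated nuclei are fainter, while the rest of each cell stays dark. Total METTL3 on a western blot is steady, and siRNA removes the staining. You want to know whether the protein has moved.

Suspect the antibody. Although ab195352 recognizes both pools on blots, it largely fails to stain cytoplasmic METTL3, a gap that siRNA controls cannot reveal. Reprocessing the images will not recover unlabeled protein. Stain fresh coverslips with Proteintech 15073-1-AP, using depleted cells to choose the dilution. Check that any cytoplasmic increase also appears in purity-checked fractions and, if possible, in the tag channel of cells expressing tagged METTL3. Then recalculate the background-subtracted nuclear-to-cytoplasmic ratio. If you cannot obtain the replacement, answer the question by fractionation and blotting.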